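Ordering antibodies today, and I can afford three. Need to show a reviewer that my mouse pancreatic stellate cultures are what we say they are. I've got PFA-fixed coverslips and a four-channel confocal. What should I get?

I'd buy goat anti-desmin, rat anti-SCA1 and rabbit anti-GPM6A, all validated for mouse immunofluorescence. Desmin and SCA1 support stellate identity. GPM6A marks mesothelial cells, which can co-purify on density gradients even when lipid droplets look right. Their share is uncertain, so measure yours. Use cross-adsorbed donkey anti-goat 488, anti-rat Cy3 and anti-rabbit 647, leaving DAPI as your fourth channel. Adjust hosts to suit secondaries you already own.

If the reviewer's concern is activation, swap desmin for 488-conjugated anti-alpha-SMA (clone 1A4). GFAP is often weak in activated cultures, and CK19 detects ductal carryover but also stains mesothelium.

Permeabilise with 0.1% Triton (check SCA1 staining survives), block with donkey serum, and count positives among all nuclei across three isolations alongside secondary-only controls. If over roughly 5% are GPM6A-positive, consider sorting future preparations for retinoid-positive, F4/80-negative, SCA1-positive cells. No marker cleanly separates stellate cells from other fibroblasts, so include lipid droplet images from day 1 or 2 cultures if you can.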